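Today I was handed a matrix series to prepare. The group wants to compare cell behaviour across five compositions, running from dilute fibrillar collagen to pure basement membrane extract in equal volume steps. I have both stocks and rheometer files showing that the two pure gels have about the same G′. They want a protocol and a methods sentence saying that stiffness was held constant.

I can't write that sentence from the endpoints. Each stock dilutes the other, and halving collagen alone lowers G′ about four- to eightfold. The extract may also disrupt fibril junctions while being too thin to compensate. My expectation is that G′ holds at 25% extract, falls below both pure gels at 50% and 75%, and recovers at 100%.

I'll start by tabulating final concentrations. The three blends keep three quarters, half and a quarter of the collagen stock concentration, with extract running the opposite way.

Then I need to know what dilution alone would do. I'll measure a dilution series of each component and take the log-log slopes as a and b. My baseline is G′(f) = Gc(1−f)^a + Ge·f^b, with f the extract fraction and Gc and Ge the pure moduli. Using two for both exponents for now, I get half the stiffness at the midpoint. It's an unvalidated guide, and it predicts a loss at 25% that may never appear.

The essential job is measuring every blend, at least in triplicate, from one extract lot. I'll polymerise on the rheometer for 30 minutes at 37 °C and compare G′ at 1 Hz and 1% strain. Landing above my baseline would suggest reinforcement, and landing below would suggest interference.

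I'll also inspect fibril length and branching by confocal reflection. Collagen diluted equally with buffer will help me tell whether extract does anything beyond diluting. Pure extract should show no fibrils.

Wherever a blend is softer, I'll flag the cell results as confounded, since ligands, stiffness and connectivity all moved. If the group needs those compositions, I'll fix final collagen using a stronger stock and remeasure, because that design could stiffen instead.

The evidence behind my expectation is thin, and our collagen source, concentration or extract lot could shift the dip. The methods sentence waits for my readings.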